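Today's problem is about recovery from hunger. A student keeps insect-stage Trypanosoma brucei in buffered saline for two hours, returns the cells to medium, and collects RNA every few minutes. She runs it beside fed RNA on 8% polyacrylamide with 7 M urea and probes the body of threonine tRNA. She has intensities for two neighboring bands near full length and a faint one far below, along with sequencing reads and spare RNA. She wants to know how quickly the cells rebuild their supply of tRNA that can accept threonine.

Before she fits any curve, she has to know which band carries a complete 3′ CCA tail, because only that form can be charged. You probably want to pick the upper one, since it ought to be longer. But on this gel, tailless threonine tRNA from starved T. brucei runs above intact tRNA, despite being three nucleotides shorter. Pick by position and her recovery curve will run backward. Altered folding might explain this, although nobody has established the cause.

So the first and most important step is to test the ends. She deacylates some RNA and ligates an adapter, using a splint that requires the whole tail. The band that shifts is intact. Alternatively, she adds CCA-adding enzyme, which should move the trimmed band to the mature position. Here, that means downward.

Second, she rules out other explanations for an upper band. A shift due to charging vanishes after mild alkali, and a precursor binds leader or trailer probes.

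Third, she compares fed, starved and refed lanes. The trimmed band should appear with starvation and fade rapidly with food.

Fourth, she counts reads with complete, partial and missing tails, remembering that the genome does not encode the tail. Tailless reads should rise and fall with that band, though library bias prevents an exact match. For extra support she can run matched transcripts with and without the tail, but these lack native modifications.

Once the end test, time course and sequencing agree, she calculates trimmed / (trimmed + intact) for each lane. She leaves out the 3′ half, at about 37 nucleotides, which can linger for two hours after refeeding.

Finally, she plots that fraction against time and finds when it has fallen halfway from the starved value to the fed value. That is her recovery half-time. For another tRNA, she would have to establish the band order again.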